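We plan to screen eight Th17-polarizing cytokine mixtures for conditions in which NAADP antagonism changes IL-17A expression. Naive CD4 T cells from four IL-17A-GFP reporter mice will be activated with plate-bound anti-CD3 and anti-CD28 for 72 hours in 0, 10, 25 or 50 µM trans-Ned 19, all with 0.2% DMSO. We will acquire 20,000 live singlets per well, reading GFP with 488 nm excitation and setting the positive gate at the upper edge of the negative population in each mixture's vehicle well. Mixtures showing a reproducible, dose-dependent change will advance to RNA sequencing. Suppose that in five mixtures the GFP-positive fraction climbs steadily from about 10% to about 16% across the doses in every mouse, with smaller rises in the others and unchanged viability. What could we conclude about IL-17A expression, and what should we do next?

My first reading is that NAADP antagonism increases IL-17A, but what else could push cells over that gate? DMSO is matched, unchanged viability argues against selective killing, and sampling noise among 20,000 cells would hardly give ordered rises in every mouse.

The gate itself worries me more. It sits at the edge of the vehicle negatives, so a slight brightening of treated cells could turn negatives into apparent positives. Ned 19 is fluorescent and labels acidic compartments. It is excited mainly in the ultraviolet, which makes a strong signal at 488 nm unlikely, but after 72 hours at up to 50 µM I can't exclude a weak one. It might also raise autofluorescence by altering lysosomes or cell size.

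Does reproducibility help? An optical shift would also be dose-dependent, consistent across mice and harmless to viability. Even the differences between mixtures could reflect how many cells lie just below each gate. A rise in all eight fits either background or a general biological effect.

The existing plots should offer a clue. Movement of the whole negative peak would suggest background, whereas more distinctly bright cells beside a stationary negative peak would favor expression. Weak induction throughout the population could also move that peak, though, so I need cells that cannot make GFP.

I would conclude only that Ned 19 increases the fraction crossing a green fluorescence threshold. I'm confident that increased IL-17A, let alone NAADP dependence, remains unproven, and I lean only modestly toward background explaining much of the rise.

Before sequencing, I would repeat the dose series in two responsive mixtures with reporter-negative littermate cells treated identically, setting gates at each dose, and measure Il17a mRNA by RT-qPCR. I would advance mixtures only where the rise survives those gates and the transcript agrees.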